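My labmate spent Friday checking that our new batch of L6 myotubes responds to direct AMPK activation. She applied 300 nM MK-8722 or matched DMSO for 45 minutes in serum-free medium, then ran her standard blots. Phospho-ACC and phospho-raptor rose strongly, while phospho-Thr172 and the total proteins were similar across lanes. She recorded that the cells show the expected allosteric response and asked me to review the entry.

Her reading is sound. Attribution becomes doubtful when MK-8722 reaches several micromolar, where it can strain the cell's energy supply and recruit AMPK through AMP, typically with a climbing Thr172 signal. She used only 0.3 µM, briefly, and Thr172 stayed level while both substrates responded. That is how direct activation ordinarily looks, so this routine check needs no extra respiration assay or mutant line. I told her to normalise each phospho-band to its total protein, express it relative to DMSO and keep her conclusion as written.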